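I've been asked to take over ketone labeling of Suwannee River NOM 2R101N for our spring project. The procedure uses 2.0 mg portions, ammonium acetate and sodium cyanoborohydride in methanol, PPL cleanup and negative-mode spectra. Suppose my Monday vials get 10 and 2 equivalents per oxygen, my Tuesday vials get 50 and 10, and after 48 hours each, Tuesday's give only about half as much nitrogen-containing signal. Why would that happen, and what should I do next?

I should return to 10/2 and resist adding anything more. Raising both reagents this far is known to lower the recovered signal in this material, even though the spectra look underdosed.

I can't say why. Less amine might form, or less might be recovered and detected. Extra acetate could raise the extraction pH, but that is a guess. Extracted nitrogen falls too, by a smaller amount, which argues against blaming ionization alone.

To choose my next move, I'll run one batch of 48-hour duplicates at 0/0, 2/0.4, 10/2 and 50/10, with two more 10/2 vials spiked to 50/10 just ahead of workup. I'll acidify in the hood because of hydrogen cyanide, write down each pH before extraction, and compare both signal and extracted nitrogen per carbon.

If the drop disappears, I'll use the least reagent that gives the maximum. If the spiked vials drop along with the high dose, I'll try pH correction or desalting and see whether it helps. If only the high dose drops, I'll keep 10/2 and seek further conversion with longer reactions.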